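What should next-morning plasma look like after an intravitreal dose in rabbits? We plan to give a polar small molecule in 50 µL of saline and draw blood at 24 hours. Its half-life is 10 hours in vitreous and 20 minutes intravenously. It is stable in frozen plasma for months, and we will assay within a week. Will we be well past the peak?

Best answer: Loss during storage is a common worry, but your stability margin covers it.

The hidden assumption is that "gone from here" means "already there". When two slow steps run in succession, output takes time to build, even while the starting pool falls steadily.

If vitreous feeds blood directly, you will peak before 2 hours and be down to about a fifth of that by morning. Add an equally slow intervening step, and the peak moves to about 15 hours, leaving your sample above four-fifths of maximum. Extrapolating backwards from it would invent a large early peak.

Rapidly cleared drugs can show that delayed pattern, but it isn't seen in every lab or with every compound, so find out for yours. Simulate direct transfer and a transit compartment, starting at a 10-hour transit half-life and varying it threefold either way. Bleed at 0.5, 1, 2, 4, 8, 12, 16, 24, 30, 48 and 60 hours. Then fit the transit rate with your measured vitreal and intravenous rates held constant, and compare both curves with the data before calling 24 hours the tail.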